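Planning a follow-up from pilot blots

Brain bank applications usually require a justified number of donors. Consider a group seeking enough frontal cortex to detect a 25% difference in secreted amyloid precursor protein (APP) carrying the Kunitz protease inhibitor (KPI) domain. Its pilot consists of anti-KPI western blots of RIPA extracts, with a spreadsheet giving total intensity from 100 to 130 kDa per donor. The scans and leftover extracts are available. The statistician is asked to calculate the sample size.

The calculation needs the variance of the right quantity, and the spreadsheet may not supply it. Anti-KPI can reveal an additional cortical band around 100 kDa that reacts with neither sAPPα nor sAPPβ antibodies. Whether it is immature APP or APLP2 is unsettled, but including it can distort both the mean and the spread. Rebuild the pilot values first.

1. Consider the extraction. RIPA carries full-length APP into the sample, where it overlaps secreted APP on the gel. Only a detergent-free, high-speed supernatant that tests negative with an intracellular C-terminal antibody would justify treating the upper KPI band as secreted.

2. Resolve pooled leftovers on a 7.5% gel. Co-stain with rabbit anti-KPI and mouse anti-sAPPα in two colours, giving anti-sAPPβ its own lanes if the hosts clash. Mark where KPI coincides with the upper sAPPα band, disregarding the lower, APP695-derived one.

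3. Remeasure the scans at that position alone. Use a tight, uniform box that stops at the minimum above the 100 kDa band, take background away from both bands, and normalise. Check placement against any two-colour images, and settle the treatment of merged bands before unblinding.

4. Tabulate the lower band as unidentified. Its contribution is unknown, and the evidence comes from a few extracts and a single antiserum, so do not apply a standard correction.

5. Choose the endpoint. The remeasured values support a study of pooled APP-KPI. A study of secretion requires pilot values from the upper sAPPα and sAPPβ bands, so blot the individual leftovers for these.

6. For 80% power at a two-sided 5% level, use approximately n = 16 × (SD ÷ difference)² donors per group. Take SD from the chosen endpoint and set the difference to 0.25 times its control mean.

Because SD is squared, a modest error from measuring the wrong bands can substantially change the request. Recruiting more donors cannot make a pooled signal specific for secretion.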